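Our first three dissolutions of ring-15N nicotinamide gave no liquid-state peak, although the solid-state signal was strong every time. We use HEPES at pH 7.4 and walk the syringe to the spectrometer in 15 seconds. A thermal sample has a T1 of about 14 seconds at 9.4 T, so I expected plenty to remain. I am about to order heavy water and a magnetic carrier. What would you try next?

Switch to ordinary water with enough NaOH to leave the dissolved sample at pH 12–13, and keep it there throughout the walk. Your high-field T1 hides much faster relaxation in neutral solution at low field. Although the ring pKa is only 3.35, the lifetime goes on lengthening into strong base, where neither a carrier nor a protective additive is needed. Skip the heavy water, which won't save a neutral sample and reduces both T1 and polarization in alkali. Experience elsewhere is mixed, so verify this with matched shots at pH 7.4 and 13.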